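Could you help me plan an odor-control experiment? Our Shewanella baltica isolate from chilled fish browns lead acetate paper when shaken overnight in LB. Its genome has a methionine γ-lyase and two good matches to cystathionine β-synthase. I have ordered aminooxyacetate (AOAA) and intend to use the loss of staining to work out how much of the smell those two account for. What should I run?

Staining comes from the sulfide left over after cells have both made and consumed it. Check your two matches' annotated reactions, because they may be the sulfide-consuming cysteine synthases CysK and CysM. If so, expect AOAA to darken the paper, even in LB.

Compare untreated cultures with 50 μM AOAA, keeping control strips unsaturated and normalizing to density. Include a cysK deletion and its complemented strain. A rise with both drug and deletion indicates a sink. CysK inhibition is inferred from one related species, so check that AOAA adds little in your mutant.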